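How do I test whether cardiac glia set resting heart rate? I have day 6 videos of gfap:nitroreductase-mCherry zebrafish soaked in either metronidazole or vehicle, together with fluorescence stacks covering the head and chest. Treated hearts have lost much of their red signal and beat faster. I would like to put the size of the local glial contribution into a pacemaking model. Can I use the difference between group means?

Nitroreductase cells die wherever enough metronidazole reaches them, so the delivery route helps determine what your rate difference means. Soaking exposes central glia too, and their loss could alter the heartbeat. Look at the retinas in your existing stacks for signs of this.

For the model, repeat the experiment with drug or vehicle injected into the caudal vein between days 3 and 5. This can remove cardiac cells with no detectable retinal depletion. It may seem hopeless given a roughly hundredfold dilution across the body, but the heart lies directly downstream and probably sees a stronger pulse. Barrier permeability is no reason to reject it either, since the remaining dose may be too weak to ablate neural cells.

At day 6, subtract image background and calculate fractional loss, 1 − treated mean / vehicle mean, for heart and retina. Use the lowest dose that depletes the heart. Partial neural loss remains possible, so examine the retinal confidence interval and the brain itself. Then take the rate difference between injected groups, and trust it more if laser ablation of those glia, against its own control, gives a similar shift.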